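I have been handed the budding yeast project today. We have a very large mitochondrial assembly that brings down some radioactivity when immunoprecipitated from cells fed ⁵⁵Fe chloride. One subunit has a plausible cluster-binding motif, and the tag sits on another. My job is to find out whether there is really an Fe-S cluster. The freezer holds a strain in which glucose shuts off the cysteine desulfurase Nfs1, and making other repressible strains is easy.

That strain is tempting, but yeast without core Fe-S assembly hoard mitochondrial iron. Aggregates could accompany my particle and raise its counts despite cluster loss.

I will make the motif-bearing subunit repressible instead. If lysate ⁵⁵Fe per milligram stays steady, and bead counts per milligram of input sink toward an unrelated tagged mitochondrial protein's, the binding is specific. I will also blot for assembly.

I am extrapolating from limited mammalian evidence, and findings vary among labs, so I will check lysate and control-bead counts with Nfs1 off.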